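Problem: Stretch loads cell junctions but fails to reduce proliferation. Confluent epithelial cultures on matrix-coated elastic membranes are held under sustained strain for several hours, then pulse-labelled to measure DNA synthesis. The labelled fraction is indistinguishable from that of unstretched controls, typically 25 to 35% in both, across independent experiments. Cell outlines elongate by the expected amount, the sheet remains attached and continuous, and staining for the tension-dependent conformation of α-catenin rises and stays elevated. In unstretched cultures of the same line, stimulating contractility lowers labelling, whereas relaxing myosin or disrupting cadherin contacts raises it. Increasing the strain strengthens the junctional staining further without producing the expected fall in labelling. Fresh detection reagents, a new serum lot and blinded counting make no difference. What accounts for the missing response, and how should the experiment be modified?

The likeliest explanation is that stretch delivers two opposing signals. Junctional tension restrains proliferation, as your contractility and cadherin experiments suggest, but stretching the membrane also spreads cells and loads their integrin adhesions, which promotes proliferation through FAK, Src, ERK and YAP. This can happen even in confluent cells with almost no visible focal adhesions. More strain strengthens both signals, so they could keep cancelling. The α-catenin staining shows that force reaches the junctions. This masking may not hold in every epithelium, so check that stretch raises FAK pY925 at the basal plane in yours.

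Timing is the other serious candidate. Cells already in S phase keep labelling for hours after entry is blocked, so a short experiment can miss real inhibition.

I would proceed in this order:

1. Weaken the matrix signal with a FAK inhibitor, starting with 10 µM PF-573228 two hours before stretch and keeping it present throughout. Include drug and vehicle under both static and stretched conditions. Titrate to the lowest dose that blocks the rise in FAK phosphorylation while preserving attachment, junctional staining and measurable baseline labelling. A fall with stretch only under inhibition supports cancellation. Confirm it with a second way of blocking FAK.

2. In the same experiment, run a time course at 8, 16 and 24 hours, with a 30 to 60 minute EdU pulse and matched static controls. A late fall alone would identify timing as the problem.

3. Under the same FAK inhibition, stretch cells lacking α-catenin, or treated with an E-cadherin blocking antibody, alongside matched controls. The fall should disappear if it depends on junctions. Without the inhibitor, cancellation predicts that stretch will now raise labelling above their own static control. Check that their baseline leaves room for an increase.

4. Shift the balance towards junctions by using denser sheets, two or three days past confluence, and titrating down the matrix coating. Labelling of 25 to 35% suggests that contact inhibition is still weak. Keep enough cycling cells to detect a fall, and recheck attachment.

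If stretch still cannot separate the two inputs, load cadherins directly with E-cadherin-coated magnetic beads, or recruit a RhoA activator specifically to junctions. Should selective loading also do nothing, reconsider whether junctional tension is sufficient, since myosin drugs and cadherin disruption both change more than junctional force.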